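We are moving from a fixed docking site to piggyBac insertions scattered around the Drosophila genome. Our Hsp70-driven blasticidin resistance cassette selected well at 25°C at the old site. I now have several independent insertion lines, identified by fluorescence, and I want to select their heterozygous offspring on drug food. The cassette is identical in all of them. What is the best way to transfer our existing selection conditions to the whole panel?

Calibrate heat shock and dose together for each insertion. Basal Hsp70 expression varies with position, so your old conditions could kill carriers at weaker sites, while reducing the drug risks escapers. Run outcrossed heterozygotes and non-carriers through a dose series, both unheated and with 30 minutes at 37°C on days 1, 3, 5 and 7. Divide adult counts by vehicle counts from the same heat treatment. Keep the lowest dose that eliminates non-carriers while the outcross gives about 50%, confirm by PCR, and use heat wherever reaching that yield requires it.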